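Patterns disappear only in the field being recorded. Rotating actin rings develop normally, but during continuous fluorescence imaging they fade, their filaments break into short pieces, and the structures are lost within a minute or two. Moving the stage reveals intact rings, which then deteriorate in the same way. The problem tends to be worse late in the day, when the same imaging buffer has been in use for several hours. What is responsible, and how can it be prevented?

This is photodamage, made worse by an ageing oxygen scavenger. Excited fluorophores generate reactive oxygen species that bleach the dye, sever actin and damage myosin, which is why only the illuminated field suffers. If you use glucose oxidase and catalase, the mix also produces gluconic acid whenever it is exposed to air, so after several hours it protects less well and its pH may have fallen.

Make these changes, starting with the first two:

- Add the scavenger just before loading each chamber. Typical final amounts are 3 mg/mL glucose, 0.1 mg/mL glucose oxidase and 0.02 mg/mL catalase, with 10 mM DTT. Keep the stocks separate on ice and use degassed buffer.
- Reduce the light dose. Start with a quarter of the present intensity and 50 to 100 ms exposures every one to two seconds, with the light off between frames. Shorten the interval if rotation becomes hard to follow.
- Seal the chamber with VALAP or vacuum grease and image away from its ends, where oxygen enters. Allow a few minutes in the dark for oxygen to be consumed.
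- Add 1 to 2 mM Trolox to quench dye triplet states, and stabilise the actin with phalloidin if you do not already.

To confirm the buffer's contribution, compare old and fresh mixes at identical settings, time the onset of fragmentation, and check the pH of the old one. If fresh mix helps little, replace the enzyme stocks, particularly the catalase, since oxidase without working catalase accumulates peroxide.

For recordings of an hour or more, pyranose oxidase with catalase and glucose largely avoids acidification. If damage persists, use a more photostable dye or label only a small fraction of the filaments, which also makes rotation easier to track. Focus on a neighbouring field and move across just before recording, so that your chosen ring starts undamaged.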